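How much of a protein must go before you can call it gone? Cells depleted of the enzyme SIRT1 can look convincingly empty on a blot while plenty still gathers at a DNA break, possibly because one site needs so few molecules. Normal repair in those cells cannot show that SIRT1 is dispensable.

Or take the customary two-residue mutation used to stop a protein binding its six autophagy partners. It can leave most of those interactions standing, perhaps through flanking contacts, and the surviving function is then misread as independent of them. Each experiment leaves behind some of what it claims to exclude.

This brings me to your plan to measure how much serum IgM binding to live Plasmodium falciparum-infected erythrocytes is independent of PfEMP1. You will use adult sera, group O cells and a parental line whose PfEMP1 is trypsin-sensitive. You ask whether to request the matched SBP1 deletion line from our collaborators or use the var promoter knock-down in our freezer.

Your second option only turns production down, and a small supply can sustain a large signal. The knock-down corresponds to the depleted cells or the two-residue mutant, and persistent staining to their persistent function. With IgG, about half the binding left on it appears to target residual PfEMP1. For IgM that is only my suspicion, but it would inflate your independent share.

Request the deletion line, which lacks a protein needed to deliver PfEMP1 to the surface. Meanwhile, expose the knock-down to 0, 5 and 10 µg/mL TPCK-trypsin for 15 minutes at 37 °C, then inhibit, wash and stain. These mild doses reportedly spare RIFINs, whereas 1 mg/mL cleaves them, but confirm their survival by Western blot. If leftover PfEMP1 binds IgM, the signal should fall towards the deletion line's level. Report the independent share as background-corrected binding to the deletion line, or to the mildly digested knock-down, divided by untreated parental binding.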